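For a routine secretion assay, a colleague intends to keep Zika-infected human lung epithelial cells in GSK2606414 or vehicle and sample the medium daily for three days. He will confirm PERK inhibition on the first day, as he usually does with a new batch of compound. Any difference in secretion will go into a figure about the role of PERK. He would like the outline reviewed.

The first-day check cannot support the whole figure. In these infected cells, GSK2606414 keeps PERK blocked but also partially reduces IRE1α phosphorylation at 48 and 72 hours, having spared it at 24. He should blot PERK, phospho-IRE1α and total IRE1α on every sampling day, comparing the phospho-to-total ratio with that of time-matched vehicle. PERK gets the credit only where it is blocked and IRE1α is unchanged, which he should expect on day one. For the later days when both fall, he should present secretion as responding to a treatment that lowers phosphorylation of both sensors.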